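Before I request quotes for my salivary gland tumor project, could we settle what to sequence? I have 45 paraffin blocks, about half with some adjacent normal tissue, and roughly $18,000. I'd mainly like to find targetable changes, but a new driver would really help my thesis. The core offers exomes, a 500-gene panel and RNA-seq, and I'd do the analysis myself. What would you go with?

I'd choose capture-based RNA-seq plus selective use of the panel. Salivary tumors are often fusion-driven, so RNA offers both targets (NTRK3, RET) and your best chance of a new driver.

1. Have a pathologist confirm subtypes and mark areas for DNA and RNA coextraction.
2. Pilot six blocks of varying age, aiming for DV200 above 30% and 50 million read pairs.
3. Sequence all that pass, allowing roughly $10,000 pending quotes, and run Arriba and STAR-Fusion.
4. Spend about $6,000 on panels for 12–15 salivary duct or fusion-negative carcinomas.
5. Keep $2,000 for validation and HER2 and androgen receptor staining.

If the RNA fails or salivary duct carcinomas dominate, put the panel first. Exomes are worthwhile mainly for unexplained tumors with adjacent normal tissue.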